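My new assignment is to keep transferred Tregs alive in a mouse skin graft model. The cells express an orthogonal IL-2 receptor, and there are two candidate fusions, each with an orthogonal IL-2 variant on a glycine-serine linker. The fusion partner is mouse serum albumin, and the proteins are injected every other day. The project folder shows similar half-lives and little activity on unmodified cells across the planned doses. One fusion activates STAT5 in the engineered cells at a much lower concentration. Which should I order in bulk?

My instinct is to order the potent one. The exception I know of concerns cells that constantly produce a cytokine attached to its own receptor. There, a feeble soluble ligand may give the more durable signal, and the stronger one may do almost nothing.

Our linker joins the cytokine to albumin, and the product is delivered by syringe. The Tregs make only the receptor and meet the ligand as a circulating protein. That exception therefore has no bearing on this choice. With comparable exposure and selectivity, the weaker fusion would simply need a higher dose.

I will go with the potent fusion and do our normal dose-finding pilot against vehicle. I will check phospho-STAT5 in the transferred cells shortly after an injection and count those cells at the end of the first week. Host Tregs, CD8 cells and NK cells will be counted too, so that I can see whether selectivity holds in the animal. The lowest dose that maintains the transferred population without expanding host cells will set the size of the order.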